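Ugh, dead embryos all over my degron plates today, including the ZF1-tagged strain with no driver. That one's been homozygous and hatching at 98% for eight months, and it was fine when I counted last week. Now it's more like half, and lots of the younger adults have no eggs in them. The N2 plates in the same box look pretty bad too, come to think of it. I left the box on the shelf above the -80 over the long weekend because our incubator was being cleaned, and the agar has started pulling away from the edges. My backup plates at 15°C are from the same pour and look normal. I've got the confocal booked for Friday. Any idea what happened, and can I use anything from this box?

Your worms almost certainly overheated. A -80 dumps a lot of warm air, and a weekend above about 26°C causes dead embryos and sterile adults. Sick N2, shrinking agar and healthy backups from the same pour all point to the shelf rather than the tag or the media. Drying probably added to the stress.

I wouldn't collect data from that box, since even normal-looking survivors may have heat-induced defects. For Friday:

- Move L4s and young adults from the 15°C backups to fresh plates at 20°C today, including controls. L4s give good egg-laying adults the next day, and eggs take three to four days to get there.
- On Thursday, pick 20 to 30 L4s per strain to supply Friday's embryos.
- Let a few backup adults lay for two hours, remove them, and count unhatched eggs 24 hours later. Hatching near your usual 98% means you're set.

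If any strain exists only in that box, chunk it onto fresh plates at 20°C and allow two or three generations before using it. Heat hits sperm especially hard, so healthy males can sometimes rescue sterile hermaphrodites, though you'll need to rehomozygose.

Before returning the worms, check that the cleaned incubator has aired out and holds its temperature.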